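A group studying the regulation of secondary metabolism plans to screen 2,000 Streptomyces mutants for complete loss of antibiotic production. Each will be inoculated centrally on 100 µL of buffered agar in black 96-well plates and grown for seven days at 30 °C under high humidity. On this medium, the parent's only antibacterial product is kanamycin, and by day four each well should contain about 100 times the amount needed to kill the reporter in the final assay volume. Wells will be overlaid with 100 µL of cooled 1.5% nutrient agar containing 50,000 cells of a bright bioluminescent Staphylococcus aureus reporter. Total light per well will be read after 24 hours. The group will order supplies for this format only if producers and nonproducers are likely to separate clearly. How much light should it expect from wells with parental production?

A hundredfold excess of kanamycin suggests dark wells, provided the drug remains active and reaches the whole overlay before the reporter grows appreciably.

Loss during incubation is unlikely. Kanamycin is stable, water-soluble and nonvolatile, and the days between production and overlay allow it to spread from the central colony. Humidity limits drying, buffering limits the acidity that weakens aminoglycosides, and the stated excess already allows for the overlay volume.

The cells with the best chance of escape are at the top, farthest from the drug and best supplied with oxygen for luminescence. In a standard well, the overlay is about 0.1 cm³/0.32 cm² = 0.31 cm deep. With a diffusion coefficient near 4 × 10^-6 cm²/s, the characteristic crossing time is 0.31²/(2 × 4 × 10^-6), or about 12,000 seconds, a little over three hours. Only about a hundredth of the final concentration is needed, so a lethal level should arrive much sooner, allowing few divisions. Any early glow should be gone by 24 hours, because light production requires active metabolism.

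Resistant cells could relight a well. However, an assumed frequency of one in a million gives only 50,000 × 10^-6 = 0.05 such cells per well, and most spontaneous variants have modest resistance that this dose should overwhelm. Oxygen-starved cells deep in the agar may tolerate kanamycin better, but they would remain few and emit little without oxygen.

Separation also requires nonproducers to be bright. A week-old colony will have depleted its own agar and may compete for oxygen, but the overlay brings fresh nutrients and an air-exposed surface, and there is no second antibacterial product. Black walls limit light spilling between wells.

Wells with parental production should therefore give essentially no light, reading at or near instrument background and probably below 1% of nonproducer wells. The exact ratio depends on the reader, but clear separation is very likely, and ordering supplies for this format is justified.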